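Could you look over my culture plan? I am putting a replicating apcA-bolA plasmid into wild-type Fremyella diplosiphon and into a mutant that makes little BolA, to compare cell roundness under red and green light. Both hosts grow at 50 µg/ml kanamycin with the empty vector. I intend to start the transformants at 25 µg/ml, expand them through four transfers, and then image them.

Your 25 µg/ml could lose both strains. Selection probably enriches for high plasmid copy number, making BolA lethal, though that mechanism is unproven. Here is what I would do.

1. Grow the wild-type transformants at 3.5 µg/ml, regard that as their likely upper limit, and hold a reserve near 2 µg/ml. Add some low-dose transformation plates as insurance.
2. Titrate the mutant separately, halving from 50 to about 1.6 µg/ml. It may tolerate somewhat more, but expect single digits.
3. Withhold judgment until all four transfers are done. The mutant may initially grow at around fourfold its lasting limit and then lyse. Centrifuge an aliquot each time and look for blue or pink pigment above the pellet.
4. Choose doses that keep the cells intact and retain the plasmid. Test untransformed hosts too. If they survive, rely on early passages and frequent plasmid checks instead of more kanamycin.
5. Before imaging, verify excess BolA by immunoblot under both light colors, with each empty-vector control grown at its partner's dose.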